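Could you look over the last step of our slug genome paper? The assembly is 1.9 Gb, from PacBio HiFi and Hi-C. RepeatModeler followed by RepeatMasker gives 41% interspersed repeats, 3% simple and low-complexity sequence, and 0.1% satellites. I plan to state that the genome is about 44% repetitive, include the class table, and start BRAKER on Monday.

Quoting RepeatMasker's total is customary, but long satellite arrays can slip past both programs, potentially leaving hundreds of megabases uncounted. Your 0.1% does not establish their absence.

Before Monday, hardmask the interspersed elements in a spare copy and give it to Tandem Repeats Finder (`2 7 7 80 10 50 500 -d -h -l 10`). Take the union of its intervals and RepeatMasker's. Divide that length by assembly length for the paper, and softmask that union in the original for BRAKER. Present class shares as ranges against HiTE, however closely the interspersed totals match.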